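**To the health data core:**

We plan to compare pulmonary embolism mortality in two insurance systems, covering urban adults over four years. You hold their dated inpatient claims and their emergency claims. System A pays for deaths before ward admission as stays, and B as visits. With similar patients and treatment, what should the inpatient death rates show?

**Reply:** Your patients must cross a boundary to be counted, and anything held up at a boundary goes missing from the total. Bacterial surfactant extractions likewise read low when a layer forms between water and solvent, probably because it traps product.

B's emergency deaths never reach your inpatient sample, so I suspect B will look better despite equal care. That happens with infarction, but we must measure it for embolism.

Payment rules decide which early deaths you see. Ask us for B's deaths without admission with embolism listed first, and add that number to both its numerator and denominator. As a cross-check, drop all same-day stays, including survivors, from both original inpatient sets. If billing explains the gap, both corrections should shrink it.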